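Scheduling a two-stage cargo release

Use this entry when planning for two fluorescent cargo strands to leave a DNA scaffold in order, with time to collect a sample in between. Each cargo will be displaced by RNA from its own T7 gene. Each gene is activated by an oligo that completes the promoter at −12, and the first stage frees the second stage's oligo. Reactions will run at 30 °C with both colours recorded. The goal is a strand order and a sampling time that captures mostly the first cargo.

1. Mark the nicked strand on each gene's drawing. This choice sets the sampling window, because a non-template nick gives slower transcription and about twice the response time of a template nick. Copying one layout into both genes throws that difference away.

2. Make the first gene fast. Keep its non-template strand continuous and let the activator supply the upstream template segment. Equimolar activator works. Keeping the template whole because the polymerase reads it would delay the first cargo.

3. Make the second gene slow by splitting its non-template strand. Here the delay is useful.

4. Set starting loads. As a guide, 100 nM gene and 4 U/µL polymerase free half of 250 nM DNA tiles, blocked with 1 µM inhibitor, in roughly one hour with a template nick and two with a non-template nick. Your scaffold and loads will give their own times. At 1 U/µL, expect a slow cascade to be unfinished after ten hours.

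5. Test each transcript with both nicks, an intact promoter and no activator. Use one enzyme batch so that batch differences don't pass for design differences. Repeat this test if you change temperature, nick position or polymerase, since the ranking may change.

6. Record onset delay and half-time from the full curves. Saturated endpoints hide speed. Treat the half-time ratio as a ratio of overall responses, because it includes lag and displacement as well as transcription.

7. If the nicks match or the gap is too short, lower the second gene's concentration or shorten the toehold linking the stages. Going from 6 to 3 nucleotides roughly doubles the later stage's half-time.

8. Run the complete cascade, since the second stage's timing depends on the first. Adopt the template nick for gene one and the non-template nick for gene two, and sample just before the second colour's measured onset.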